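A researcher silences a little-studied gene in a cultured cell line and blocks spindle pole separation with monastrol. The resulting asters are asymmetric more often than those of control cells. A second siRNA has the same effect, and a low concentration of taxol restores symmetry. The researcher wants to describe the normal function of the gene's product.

**Question 1. Do these observations show that the protein limits microtubule growth?**

They do not. Although the pattern has been associated with faster plus ends, it can also appear when an assembly-promoting protein is lost. Taxol may rescue either case, and the second siRNA addresses only specificity. The observations implicate the protein in spindle microtubule dynamics without telling us which way it acts.

**Question 2. Which experiments would reveal the direction?**

Chill cells for an hour, rewarm them, and follow spindle volume from time zero, which exposes any surviving polymer. Separately, measure how purified protein changes tubulin assembly and cold resistance relative to controls. Delayed regrowth after silencing, together with enhanced assembly in vitro, identifies a promoter despite the conventional reading of the asters.

**Question 3. Would that outcome rule out faster plus ends in the silenced cells?**

No, because bulk measurements combine nucleation, elongation and stability, and individual ends might accelerate indirectly. Nobody knows how often asters mislead, and reports differ among laboratories. Test your own case by tracking EB3 comets during mitosis.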